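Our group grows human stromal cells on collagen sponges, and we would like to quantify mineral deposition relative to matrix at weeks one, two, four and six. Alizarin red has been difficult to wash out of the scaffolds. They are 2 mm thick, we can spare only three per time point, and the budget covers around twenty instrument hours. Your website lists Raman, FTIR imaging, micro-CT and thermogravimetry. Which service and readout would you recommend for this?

We recommend Raman, reporting the area ratio of phosphate (960 cm⁻¹) to amide I (about 1660 cm⁻¹). It needs no stain, detects small early deposits and identifies whether they are apatite.

1. Rinse the three sponges at each time point briefly in deionised water, because dried PBS or medium leaves phosphate. Store at −80 °C and submit them together.
2. Include a cell-free sponge kept in the same medium for six weeks if possible, since β-glycerophosphate medium can deposit mineral without cells. An unused offcut provides the baseline.
3. Freeze-dry and halve each sponge to expose the full 2 mm thickness, as mineral often concentrates at the surface.
4. We would collect about 200 spectra per sponge along several transects, starting at 785 nm and 10 to 15 seconds each. At roughly an hour per sponge, that leaves eight hours for setup, controls and repeats.
5. Report the ratio from each sponge's average spectrum and the percentage of points containing mineral, counting each sponge as one replicate.

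The matrix signal includes the scaffold, so its degradation can raise the ratio. Week one may show no mineral, and three replicates will resolve only large changes.

Thermogravimetry on the spare halves is a useful bulk check at week six, given about 5 mg dry. Micro-CT is better for three-dimensional distribution but can miss early mineral, while FTIR imaging suits whole-section maps if you can cut 5 µm sections.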